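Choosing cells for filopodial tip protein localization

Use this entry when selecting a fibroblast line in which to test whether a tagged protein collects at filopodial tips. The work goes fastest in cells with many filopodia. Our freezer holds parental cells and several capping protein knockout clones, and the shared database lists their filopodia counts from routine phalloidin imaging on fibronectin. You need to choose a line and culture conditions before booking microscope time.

1. Do not reject a clone on its database count. Fibronectin can conceal abundant filopodia in these knockouts, which build extra stress fibers and focal adhesions on it instead.
2. Replate the parent and at least two clones at low density on bare glass, poly-L-lysine and fibronectin. This step matters most, because weaker attachment can reveal the protrusions you need.
3. Match the serum, and sample as soon as all lines have attached and parental spreading is steady. Matrix deposited on glass can make it more adhesive.
4. Fix gently in prewarmed 4% paraformaldehyde for 20 minutes, since useful cells may be barely attached. Project unsaturated phalloidin stacks so that elevated tips are counted.
5. Subtract the parental count from each clone's count on the same surface, and compare across surfaces. The gain is not well quantified, so rely on your own measurement.
6. Watch the best candidates live. Retraction fibers resemble filopodia and would mislead your localization work.
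7. Record your choice as a clone and a surface together, because returning to fibronectin may erase the advantage.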